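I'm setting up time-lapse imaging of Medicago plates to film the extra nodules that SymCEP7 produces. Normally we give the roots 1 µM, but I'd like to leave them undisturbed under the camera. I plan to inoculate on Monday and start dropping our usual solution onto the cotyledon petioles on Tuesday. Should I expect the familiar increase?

No, that concentration on petioles reduces and delays nodulation. Shoot application bypasses the root endodermis, which probably explains why far less is needed: 10 pM to 10 nM promotes nodulation, while 100 nM has no detectable effect. Dilute your solution a hundredfold to 10 nM for filming, and check a tenfold series from 1 pM to 1 µM, comparing each dose with water. Also, start on Monday, at inoculation. The timing evidence is thin, but the susceptible root zone responds only briefly, and Tuesday is probably too late.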